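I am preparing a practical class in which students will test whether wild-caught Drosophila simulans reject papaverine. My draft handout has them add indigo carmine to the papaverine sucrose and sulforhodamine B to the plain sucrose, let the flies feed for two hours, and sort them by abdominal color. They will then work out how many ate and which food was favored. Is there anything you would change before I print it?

As written, your handout could lead students to overstate rejection and undercount feeders. Indigo carmine can fade from view in papaverine food, so flies eating only that food look empty and mixed feeders look red.

Have every bench put sulforhodamine B with papaverine and indigo carmine with plain sucrose. No bench should reverse them. Add plates of plain sucrose in both colors to measure dye preference, and score test plates as (red − blue)/(red + blue + purple). The fading has not been quantified, so preview it by leaving blue food with and without papaverine for your full storage and class time.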